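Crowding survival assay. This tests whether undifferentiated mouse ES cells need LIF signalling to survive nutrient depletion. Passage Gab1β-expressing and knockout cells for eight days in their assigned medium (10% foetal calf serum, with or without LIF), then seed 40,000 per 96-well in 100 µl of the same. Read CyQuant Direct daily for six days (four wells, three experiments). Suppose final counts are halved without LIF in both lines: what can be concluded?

Let's ask what is in the wells on day zero. Comparing survival with and without a factor works for stable cell lines, because removing the factor leaves the cell type unchanged. Mouse ES cells in serum lack that property, since LIF is what keeps them undifferentiated. They begin losing pluripotency within two or three days of withdrawal, and we have given them eight days, with passaging, before the assay even starts.

So we are seeding ES cells in one arm and largely differentiated derivatives in the other. Is that enough to explain a twofold difference? It easily is, because differentiated cells generally divide more slowly, spread more and stop growing at lower densities, while ES cells pile up. One lost doubling in six days would do it. CyQuant Direct reports DNA in intact cells, so a lower endpoint also cannot separate less growth from more death. The daily curves help with that, but cannot restore the matched cell identity.

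We can conclude only that prolonged culture without LIF halves the final yield, and that this effect does not require Gab1β. We cannot conclude that undifferentiated cells need LIF to survive nutrient depletion. To test that, we should keep both lines in LIF until seeding, then withdraw it acutely as the medium becomes depleted and measure death over 24–48 hours, with refed controls. We could also maintain pluripotency with 2i in both arms, remembering that its MEK inhibitor affects Gab1 signalling output. Either way, we should confirm Oct4 and Nanog at the time of measurement.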